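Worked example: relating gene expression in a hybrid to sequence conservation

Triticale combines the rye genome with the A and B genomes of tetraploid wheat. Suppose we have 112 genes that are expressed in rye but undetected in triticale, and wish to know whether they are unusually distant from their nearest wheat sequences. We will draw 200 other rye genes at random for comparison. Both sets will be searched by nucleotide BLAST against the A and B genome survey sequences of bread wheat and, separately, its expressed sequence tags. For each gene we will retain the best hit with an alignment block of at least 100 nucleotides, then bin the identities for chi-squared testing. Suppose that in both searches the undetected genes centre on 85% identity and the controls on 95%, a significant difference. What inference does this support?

My first question is whether bread wheat is a fair reference. It may have lost genes through polyploidization, and survey sequences have gaps, so a best hit could be a paralogue where the true counterpart is missing. But both gene sets face the same reference. To move the centre by ten points, losses would have to affect something like half the undetected genes, in both A and B genomes, while largely sparing the controls. Random gaps would not do that. Losses from the first polyploidization are also largely shared with triticale's tetraploid parent, so they are part of the biology being measured. Only later or lineage-specific losses would mislead, and those are unlikely to be so extensive and selective. The expressed sequence tags, which can include D-genome copies and don't depend on the survey assembly, give the same result.

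The 100-nucleotide threshold drops genes with no usable match and favours conserved blocks. That should tend to shrink the difference, so it doesn't worry me, although I would report how many genes in each set had no hit.

I also wonder what “undetected” means. If wheat transcripts could be mistaken for rye ones, a silent rye gene with a very close wheat counterpart would escape the list, enriching it for divergent genes. How much this matters depends on the expression assay, though 95% identity usually leaves enough differences for sequence reads to distinguish the copies. It would matter for a claim about all silenced genes, but it wouldn't alter the measured distances of these 112.

I would infer that the rye genes undetected in triticale are, as a group, less similar to their nearest wheat sequences than rye genes generally are, at about 85% against 95%. This supports an association between non-detection and divergence or lack of a close wheat counterpart. It doesn't establish that divergence causes the loss of expression, or distinguish silencing from deletion.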